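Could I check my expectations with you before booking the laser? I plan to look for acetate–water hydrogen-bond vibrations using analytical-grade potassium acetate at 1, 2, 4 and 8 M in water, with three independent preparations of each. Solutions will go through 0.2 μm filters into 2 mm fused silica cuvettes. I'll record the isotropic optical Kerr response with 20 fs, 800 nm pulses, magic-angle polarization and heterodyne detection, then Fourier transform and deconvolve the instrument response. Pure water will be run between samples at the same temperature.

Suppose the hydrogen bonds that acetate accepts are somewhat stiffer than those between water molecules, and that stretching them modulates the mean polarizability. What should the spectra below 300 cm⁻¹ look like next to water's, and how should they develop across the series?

Magic-angle detection removes the reorientational and other anisotropic signals that dominate an ordinary Kerr spectrum. Water's hydrogen-bond stretch near 175 cm⁻¹ is largely depolarized, so your reference should be weak, and a mode that modulates the mean polarizability should stand out.

Potassium rises in step with acetate, and K⁺–O stretching could fall in the same region. To mislead you, though, it would need comparable intensity. Potassium is weakly polarizable and holds water loosely and electrostatically, unlike Mg²⁺ or Zn²⁺, which give distinct polarized bands. Its contribution should be minor.

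Crowding matters more at 8 M, where only roughly four waters remain per acetate. Shared hydration shells and ion pairs could alter the band's shape and intensity, but acetate will still accept plenty of hydrogen bonds.

I would expect a broad isotropic band that is essentially absent from pure water, centred somewhat above the water–water stretch, at roughly 180–250 cm⁻¹. In the time domain, it will be a strongly damped oscillation with a period of roughly 130–185 fs. It should be faint at 1 M and grow approximately in proportion to concentration at a fairly steady frequency, with some broadening, a modest shift or sublinear growth possible by 4–8 M. Your plan is suited to seeing it.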